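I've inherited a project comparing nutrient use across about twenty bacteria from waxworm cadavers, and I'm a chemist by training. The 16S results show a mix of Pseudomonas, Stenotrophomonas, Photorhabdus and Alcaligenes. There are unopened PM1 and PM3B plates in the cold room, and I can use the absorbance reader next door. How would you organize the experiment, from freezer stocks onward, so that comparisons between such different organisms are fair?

I'd standardize the inoculum and conditions where possible, then compare each isolate with its own controls, since raw color varies between species. Pilot one isolate per genus first.

- Check plate expiry dates, and get IF-0a inoculating fluid and the recommended redox dye.
- Streak stocks on LB agar with 0.1% pyruvate, which helps Photorhabdus recover, and subculture once at 28 °C. Check purity and use consistently pigmented Photorhabdus colonies.
- IF-0a may inhibit Photorhabdus, so pilot it against ammonium-free M9 salts with identical dye, cell density and supplements. If M9 gives stronger color, use it for that genus and note the difference when comparing genera. Photorhabdus may not use inorganic nitrogen either, so give it 0.05% casamino acids on PM1, and use glutamine as its PM3B positive control.
- Swab fresh colonies into the fluid, avoiding agar, adjust to Biolog's specified turbidity (usually 85% transmittance), and dispense 100 µL per well.
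- PM3B needs added carbon, usually 20 mM succinate with 2 µM ferric citrate. Run PM1 first to confirm that everyone uses it. For Photorhabdus, 20 mM mannose is an alternative.
- Incubate in a humid box at 28 °C, reading at 590 and 750 nm at 0, 24, 48 and 72 hours. Subtracting the 750 nm reading reduces turbidity effects.
- Aim for three independent runs, about 120 plates altogether, mixing genera within batches and repeating one reference strain in each.

Subtract each plate's A1 negative control, then compare positive calls and patterns scaled to each isolate's strongest responses. If A1 turns purple, wash and dilute the inoculum. A blank plate may mean a missing growth factor, as Stenotrophomonas often needs methionine, so pilot a trace supplement and use it for everyone. Ask about biosafety too, since some of these are opportunistic pathogens.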